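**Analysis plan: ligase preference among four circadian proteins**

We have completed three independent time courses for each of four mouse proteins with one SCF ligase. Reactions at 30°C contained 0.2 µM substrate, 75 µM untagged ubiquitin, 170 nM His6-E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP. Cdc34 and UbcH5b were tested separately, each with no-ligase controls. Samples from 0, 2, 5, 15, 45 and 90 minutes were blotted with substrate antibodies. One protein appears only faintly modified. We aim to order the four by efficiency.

**Suitability of the data.** Faint modification can be misleading when ubiquitin carries a His6 tag, which may impair one substrate while others, including a positive control, look normal. Our ubiquitin was untagged, and the His6 in the recipe belongs to the E1, which is not transferred to the substrate. That source of bias is absent. We will analyze the existing reactions without adding a comparison of ubiquitin forms.

**Quantification.** For every lane, we will measure the background-corrected intensity of the unmodified substrate, U, on an unsaturated exposure. Fractional conversion will be 1 − U(t)/U(0), using the zero-time sample from the same reaction. Ladders will serve to confirm that products formed, but their intensities will not be compared across antibodies.

**Rate estimation.** We will fit a line to the early, approximately linear portion of each conversion curve and subtract the slope of its matched no-ligase control. If a reaction is nearly complete at two minutes, its rate will be reported as a lower bound. Each replicate will be fitted separately.

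**Ranking.** Proteins will be ordered by mean initial ligase-dependent rate, with individual values shown. Each E2 will have its own ranking, since E2s can differ in both speed and the products they form. Proteins whose rates cannot be distinguished will share a rank.

**The faintly modified protein.** This protein will be treated like the others. If its rate is lowest, we will report it as the poorest substrate under these conditions. If it does not exceed its control, we will report no detectable ligase-dependent modification. Any later search for the reason will address folding, ligase binding and a possible need for priming phosphorylation, and will not delay this analysis.

**Scope.** Our conclusions will concern the purified system. Claims about turnover during the circadian cycle would require experiments in cells.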